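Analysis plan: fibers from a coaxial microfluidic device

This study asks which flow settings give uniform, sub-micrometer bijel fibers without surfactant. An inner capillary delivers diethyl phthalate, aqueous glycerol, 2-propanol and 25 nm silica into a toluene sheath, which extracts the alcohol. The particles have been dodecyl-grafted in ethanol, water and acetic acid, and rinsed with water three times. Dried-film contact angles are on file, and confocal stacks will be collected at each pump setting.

Domain sizes in such fibers depend strongly on the pH of the last water the particles were in, because it affects their charge even in alcohol. Three rinses leave that water near pH 3, where domains can be about tenfold coarser than at pH 7–8. A flow sweep alone could therefore compare only coarse fibers.

Before varying flow, we will titrate aqueous aliquots to pH 7 and pH 8 with 0.1 M NaOH, avoiding overshoot because silica dissolves above pH 10. Each will be centrifuged and redispersed in 2-propanol twice, ending at 30–40 wt% solids, and used at 16 wt% in a near-critical precursor. An unadjusted aliquot will serve as the reference.

We will check that particles stay near their primary size and that their electrophoretic mobility becomes more negative, even slightly. Contact angles change too little to qualify a batch.

Pore size will be reported against radial position, first by pH at fixed flow. That comparison will confirm the effect in our device and select the dispersion for the flow sweep.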